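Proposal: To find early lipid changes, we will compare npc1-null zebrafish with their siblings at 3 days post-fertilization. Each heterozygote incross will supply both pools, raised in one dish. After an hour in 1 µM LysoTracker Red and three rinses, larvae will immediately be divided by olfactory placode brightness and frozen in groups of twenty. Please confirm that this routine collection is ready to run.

Review: Variation between clutches is the usual objection in lipid work, but drawing both pools from one dish answers it.

My concern is that the groups are assigned at the moment when every animal is full of stain. A difference in how well individuals hold a substance stays largely hidden until they have had a chance to lose it. Here, newly stained mutants only just outshine their siblings, who are three times as numerous. The supposed mutant pools would probably contain many normal larvae, and missed mutants would join the controls. Both errors shrink the lipid differences, so you could wrongly conclude that little has changed at this age. Pooling makes the mistake irreversible.

Please add one step before running this. These mutants are recognised by dye that persists, presumably in their expanded lysosomes, so follow the rinses with two hours in dye-free egg water, in darkness at 28.5°C. Check that wild types stained in parallel have faded, then take larvae with strongly fluorescent placodes as mutants. Roughly one in four should qualify, and a large excess suggests incomplete washout. Allow just over three hours before sorting, and stagger the clutches so that each waits equally long.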